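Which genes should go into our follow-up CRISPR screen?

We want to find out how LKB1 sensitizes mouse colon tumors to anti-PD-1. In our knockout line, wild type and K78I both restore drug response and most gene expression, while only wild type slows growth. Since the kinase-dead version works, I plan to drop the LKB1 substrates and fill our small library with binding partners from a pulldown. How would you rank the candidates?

Put the substrates back, and test a D194A rescue line before ordering the library. Your filter assumes K78I is inactive, but it reportedly retains around 10% activity. That can be enough for transcription and anti-PD-1 sensitivity even when growth looks null, so you could be discarding the very pathway you want.

Express inactive D194A at the same level as your other constructs, and confirm normal localization and partner binding. Compare phospho-SIK with empty vector, using a lysate dilution series that resolves less than a tenth of the wild-type signal. Then compute (mutant − vector)/(wild type − vector) for drug response and for log expression of LKB1-responsive genes.

If K78I rescues and D194A fails, rank the SIKs, AMPK and related substrates first. Rescue of the knockout by a constitutively active substrate would help narrow the field. If both alleles rescue, your binding partners deserve priority.

I would expect knockout-like transcription from D194A. Its effect on immunotherapy response is less established, so measure that directly before committing the screen.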